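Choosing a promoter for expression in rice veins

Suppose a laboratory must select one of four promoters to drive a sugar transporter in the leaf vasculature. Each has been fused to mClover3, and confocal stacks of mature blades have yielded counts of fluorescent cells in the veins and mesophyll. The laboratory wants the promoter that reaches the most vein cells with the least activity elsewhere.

Such counts come from fixed, cleared tissue, so they record only fluorescence that survived preparation. Underfixed mClover3 fades in ClearSee, which can make a leaky promoter look specific. Before ranking promoters, prepare blades by scraping the adaxial surface and fixing for three hours in 4% formaldehyde under repeatedly cycled vacuum. Other proteins differ: mTurquoise2, mKOκ and tdTomato need only 1.5 hours, whereas mNeonGreen should be imaged live, since even scraping or overnight fixation is inadequate. The extent of fading is unknown, so compare shallow cells in live and cleared pieces at identical settings.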